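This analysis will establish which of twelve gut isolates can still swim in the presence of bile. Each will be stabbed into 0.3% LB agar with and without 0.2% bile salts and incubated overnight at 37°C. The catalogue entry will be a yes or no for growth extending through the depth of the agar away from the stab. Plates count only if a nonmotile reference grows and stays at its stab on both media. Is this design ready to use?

The distance bacteria travel in soft agar depends on the gel as well as on the cells. Bile salts can reduce the firmness of 0.3% agar and broaden halos, which matters when halo widths are compared to say how much motility has changed. Such a comparison calls for a firmness check beforehand.

Our catalogue records only whether an isolate moves through the agar. A swimmer earns the same yes with a narrow halo as with a broad one. The nonmotile reference shows, on each medium, that growth alone does not carry cells away from the stab, and a film on the surface does not meet the scoring rule. Adjusting the gel would therefore add nothing to this answer.

For each accepted plate, we will record yes for diffuse growth extending into the agar and no for growth confined to the stab. Isolates that fail to grow will be listed separately, since their swimming cannot be scored. We will proceed with 0.3% agar in both media, as designed.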